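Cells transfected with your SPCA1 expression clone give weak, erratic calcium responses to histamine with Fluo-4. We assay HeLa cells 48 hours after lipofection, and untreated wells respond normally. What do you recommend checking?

Check first whether the weak responses come from transfection stress or from SPCA1 itself, since untreated wells can't separate the two. Stress and uneven expression are my first suspects for erratic responses. Run reagent-only, empty vector and SPCA1 wells together, with a red marker such as mCherry, because GFP overlaps with Fluo-4.

If the transfection controls also respond poorly, halve the DNA and lipid, use endotoxin-free plasmid, transfect at 70 to 80% confluence and change the medium after four to six hours.

If only SPCA1 wells are affected, excess pump may be clearing cytosolic calcium into the Golgi and blunting the signal. Try a quarter and a tenth as much plasmid, made up with empty vector, and assay at 24 hours. Image individual cells to see whether responses fall as expression rises. Normal responses with a similarly expressed pump-dead mutant would support a real transport effect.

Uneven dye loading or cell loss can add scatter. Load 2 to 4 µM Fluo-4 AM for 30 minutes, wash gently, and wait 20 minutes before adding 100 µM histamine. Finish with ionomycin, where a weak signal suggests poor loading or unhealthy cells. In separate wells, 1 µM thapsigargin in calcium-free buffer will reveal depleted ER stores.

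If variability persists, an inducible stable pool avoids lipofection and lets you control the dose.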